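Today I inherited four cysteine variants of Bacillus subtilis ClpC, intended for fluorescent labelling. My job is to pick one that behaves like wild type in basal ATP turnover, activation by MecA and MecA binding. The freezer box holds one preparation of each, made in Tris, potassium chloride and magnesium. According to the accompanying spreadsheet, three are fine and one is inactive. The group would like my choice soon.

I could just pick from the three, but all these stocks were made without nucleotide. That could disguise a harmful substitution or make a usable one look dead. Giving thawed aliquots five minutes in ATP would not rule out either possibility, so I need fresh cells.

I will split all five cultures, counting wild type, before lysis. Half of each will see 1 mM ADP in every buffer through the last column, and half will see the same buffers without ADP. Since the precedent is only one enzyme, I will pilot the pairing on ClpC first.

ADP would inflate my UV readings, so I will get yields by Bradford. My twenty-fivefold dilution will leave 40 µM ADP, which I must also add to the other assays. I need specific activities with no MecA and saturating MecA as well as their ratio, because a ratio alone obscures raised basal turnover. I will also follow binding and release at constant ATP.

I will call a variant silent only if it matches similarly purified wild type under both conditions, in independent preparations. Any disagreement goes into my report with both results.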